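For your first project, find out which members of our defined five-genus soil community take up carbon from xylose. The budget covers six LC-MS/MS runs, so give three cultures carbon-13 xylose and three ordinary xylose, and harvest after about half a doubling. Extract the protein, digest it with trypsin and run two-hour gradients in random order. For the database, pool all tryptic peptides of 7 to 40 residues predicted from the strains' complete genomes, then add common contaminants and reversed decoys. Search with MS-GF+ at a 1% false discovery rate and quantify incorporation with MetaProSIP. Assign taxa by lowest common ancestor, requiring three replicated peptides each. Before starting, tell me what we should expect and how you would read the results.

After half a doubling, roughly 30% of the community's protein should be new, although each genus will grow at its own pace. I expect a consumer's peptides to show a natural isotope envelope alongside a smaller, heavier one. The position of the heavy envelope tells me how much of the carbon in new protein came from xylose, while its share of the signal tells me how much protein was made.

My first worry is that MS-GF+ will miss heavily labelled peptides. However, plenty of old, unlabelled protein should remain at this harvest, and MetaProSIP can work outward from those identifications. Overlapping peptides could imitate enrichment, but the ordinary xylose cultures will show how often that happens. Shared sequences also seem manageable, since five complete genomes should provide many genus-specific peptides, and lowest common ancestor assignment sets the ambiguous ones aside.

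Two limits on interpretation remain. A scarce genus might yield too few peptides in two hours, so silence would not prove that it ignores xylose. A genus could also acquire label from a neighbour's secreted acetate or amino acids. The early harvest should limit this cross-feeding, but I cannot exclude it, and weak enrichment could equally mean that a direct consumer is also using unlabelled carbon.

I will run the experiment as written, and I am fairly confident it will identify the abundant consumers. I will call a genus labelled when at least three of its specific peptides show replicated heavy envelopes absent from the controls, reporting enrichment and labelled fraction separately. Well-covered genera without those envelopes will count as showing no detectable incorporation, and poorly covered ones as unresolved. A positive will mean that the genus assimilated xylose-derived carbon, with strong enrichment suggesting, though not proving, direct uptake.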